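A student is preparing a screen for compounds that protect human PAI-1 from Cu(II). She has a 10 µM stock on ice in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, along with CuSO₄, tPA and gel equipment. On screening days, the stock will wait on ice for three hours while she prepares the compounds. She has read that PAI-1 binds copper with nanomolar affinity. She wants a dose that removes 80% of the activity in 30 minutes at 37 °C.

**1. Why not simply titrate copper into the stock buffer, starting near the binding constant?**

That buffer suppresses the response she needs. Half-inactivation takes more than 1000 µM copper in 250 mM ammonium sulfate, but only about 150 µM in 100 mM. The nanomolar affinity belongs to a separate, apparently protective site and cannot guide the dose.

**2. What should she do at the bench?**

She should keep the stock cold in high salt to slow latency, and lower the salt only as the challenge begins.

- Prepare 17 mM MOPS containing CuSO₄ at 5/3 of each final concentration, covering zero and 5–1000 µM final. Correct the solutions so that reactions are at pH 7.4 at 37 °C, since copper can lower the pH by 0.2 units.
- Mix 30 µL of each with 20 µL of stock. This gives 4 µM PAI-1, 50 mM MOPS and 100 mM ammonium sulfate.
- Prepare a parallel series that stays at 250 mM salt.
- Incubate for exactly 30 minutes at 37 °C.
- Add equimolar tPA, run non-reducing SDS-PAGE and quantify the complex bands.

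**3. How does she choose and confirm the dose?**

She subtracts background and divides each intensity by that of the incubated copper-free control in the same buffer. That control will itself lose roughly a quarter of its activity. She plots the low-salt fractions against log copper concentration and interpolates at 0.20, expecting a dose above 150 µM. If the curve is flat, she checks the final salt before adding copper.

The expected midpoints are only starting estimates, and her paired series checks that dilution restores sensitivity. Finally, she retests the dose after the full three-hour hold, at the screening protein concentration, counting any salt the compounds bring. Timing must stay fixed, because the remaining fraction is approximately exp[−(k − k₀)t], where k and k₀ are the inactivation rates with and without copper.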